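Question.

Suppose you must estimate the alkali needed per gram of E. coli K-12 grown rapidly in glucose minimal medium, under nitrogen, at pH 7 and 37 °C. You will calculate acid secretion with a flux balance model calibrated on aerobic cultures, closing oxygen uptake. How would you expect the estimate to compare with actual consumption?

Model answer. The calibration and application involve different physiologies, and transferred rules bias predictions toward their source. Similarly, one buffer-to-medium dose correction can overdose certain antifungal peptides, probably partly because they tolerate salt better.

Here the model retains respiring cells' ATP maintenance. Meeting it requires extra fermentation, so acid output, and hence alkali per gram, will probably be overestimated.

Maintenance should be replaced. It totals about 70 mmol ATP/gDW/h in fast aerobic growth, but about 20 anaerobically, nearly independent of growth rate. Without anaerobic data, set the growth-associated term near zero and the non-growth-associated term near 20, and vary both. Because results differ among laboratories, check the estimate against measured acetate and formate secretion.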